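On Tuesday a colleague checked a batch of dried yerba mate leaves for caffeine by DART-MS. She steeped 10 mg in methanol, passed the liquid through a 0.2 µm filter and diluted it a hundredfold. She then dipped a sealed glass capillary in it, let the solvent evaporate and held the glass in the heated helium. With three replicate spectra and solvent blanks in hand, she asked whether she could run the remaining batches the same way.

Most people would carry on with the capillary and compare each spectrum with a blank, and that is right here. Trouble arises when bare solids meet the hot gas: powders blow into the inlet, and even whole dried leaves in forceps can scorch and shed. Milligram portions of those belong in the tip of a folded filter-paper cone clamped on the gas axis, which holds solids back and passes analytes. Her filtration had already removed the leaf particles, leaving a cone nothing to catch. She should run the remaining batches as planned.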